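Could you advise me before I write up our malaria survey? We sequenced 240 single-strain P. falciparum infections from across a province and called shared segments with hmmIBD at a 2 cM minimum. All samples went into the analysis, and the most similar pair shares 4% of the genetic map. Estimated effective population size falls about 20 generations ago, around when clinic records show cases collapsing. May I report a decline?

Report the decline with its confidence intervals, and keep your samples and cutoff. IBDNe can produce a false dip near generation 20 when immediate relatives contribute segments from ancestors under 1.5 generations back. Siblings often share a quarter to half of their genomes, however, and your closest pair shares 4%, so you have none to prune. Give an approximate date and cite the clinic records as independent support. Labs have had mixed results with these curves, so check that your pipeline recovers a smooth simulated history at your marker density.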